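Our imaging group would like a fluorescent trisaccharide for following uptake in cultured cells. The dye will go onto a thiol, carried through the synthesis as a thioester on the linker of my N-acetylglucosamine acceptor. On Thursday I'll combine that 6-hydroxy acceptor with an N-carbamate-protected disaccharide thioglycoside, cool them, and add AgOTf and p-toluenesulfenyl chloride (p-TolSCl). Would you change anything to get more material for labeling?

I would move the acceptor to the end. Your promoter is right, but adding it to both sugars will leave you with hardly anything to label, whereas activating the donor first yields around 70%.

Have only the donor and sieves in dry dichloromethane at −78 °C. Stir in three equivalents of AgOTf, followed after five minutes by exactly one equivalent of p-TolSCl. Watch for the donor to vanish on TLC, typically inside ten minutes. That is your cue to add 0.9 equivalent of acceptor slowly and begin an hour's warming to −20 °C.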